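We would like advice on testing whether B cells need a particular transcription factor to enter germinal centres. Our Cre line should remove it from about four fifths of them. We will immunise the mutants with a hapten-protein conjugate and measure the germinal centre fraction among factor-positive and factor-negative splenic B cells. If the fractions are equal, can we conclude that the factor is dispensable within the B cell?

The fifth that keep the factor are your whole baseline, and nothing in the design shows that they respond normally. Equal fractions could mean that both populations are failing. That is what happens to the mesenteric node Th2 response in helminth-infected mice with dLck-iCre deletion of Bcl11b, where mutant cells nevertheless have an intrinsic defect. It is not a given for B cells, so check your own line.

Immunise a separate control group in parallel, preferably with Cre and no floxed allele. If your factor-positive cells form germinal centre cells as well as theirs do, keep your internal comparison.

If they do worse, move to mixed chimeras. The conditions that work for Bcl11b are lethal irradiation of CD45.1 hosts, a 1:1 graft of CD45.2 mutant and CD45.1/CD45.2 Cre-negative floxed marrow, and at least eight weeks before challenge. Gate away the host and measure the germinal centre fraction within each donor's B cells. A mutant shortfall beside responding controls is intrinsic.

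Put the control group into your very first immunisation.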